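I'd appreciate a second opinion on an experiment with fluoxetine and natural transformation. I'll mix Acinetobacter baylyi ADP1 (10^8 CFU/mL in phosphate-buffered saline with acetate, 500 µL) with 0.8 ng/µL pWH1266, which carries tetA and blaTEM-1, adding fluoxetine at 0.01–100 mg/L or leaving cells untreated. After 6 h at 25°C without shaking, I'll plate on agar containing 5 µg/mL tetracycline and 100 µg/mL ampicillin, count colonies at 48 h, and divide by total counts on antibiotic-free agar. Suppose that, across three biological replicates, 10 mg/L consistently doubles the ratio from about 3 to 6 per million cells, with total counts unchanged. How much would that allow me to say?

I'll begin with the counts. Each tube starts with about 5 × 10^7 cells, so the change is from roughly 150 to 300 selected colonies per tube, which is countable if much of the sample is plated. The 400 ng of plasmid supplies several hundred copies per cell, so DNA is unlikely to run out.

Could the extra colonies lack the plasmid? They would have to arise at about three per million cells and grow on both antibiotics. Even allowing for Acinetobacter's intrinsic beta-lactam defences, I would roughly expect spontaneous resistance to this combination at 10^-8 or below, hundreds of times too rare. Six hours in acetate buffer offers little growth to amplify mutants. Tolerant cells may survive, but survival alone does not make a colony, and any fluoxetine-induced efflux should fade after plating. Ampicillin breakdown around true transformants would still leave tetracycline to suppress satellites. No-DNA tubes with and without fluoxetine, plus PCR on a few colonies, would confirm this cheaply, but I don't expect them to change the result.

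I also wonder about the denominator, since killing could inflate a ratio. With total counts unchanged, however, the doubling reflects more selected colonies.

I would say that 10 mg/L fluoxetine, roughly 30 µM, approximately doubles the natural transformation frequency of ADP1 with this plasmid under these conditions. That does not identify whether uptake or plasmid establishment improved, or demonstrate an effect at the far lower concentrations typical of the environment.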